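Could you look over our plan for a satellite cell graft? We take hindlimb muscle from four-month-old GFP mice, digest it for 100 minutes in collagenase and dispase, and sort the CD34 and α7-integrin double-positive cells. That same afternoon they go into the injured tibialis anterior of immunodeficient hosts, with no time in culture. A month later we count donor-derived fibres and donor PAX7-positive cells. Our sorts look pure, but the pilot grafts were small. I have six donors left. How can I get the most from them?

Change the isolation first. Digestion activates the stress kinases p38 and JNK within 40 minutes, pushing stem cells towards activation and death. Same-day injection cannot avoid this, and chilling afterwards comes too late. Block both kinases from harvest through sorting, and cut digestion to about 40 minutes.

Full strength below means 10 µM SB202190 for p38 plus 2.5 µM SP600125 for JNK, added that day from DMSO stocks.

1. Dissect into HBSS containing 0.2% BSA, antibiotics and one-tenth-strength inhibitors.
2. Mince in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, with full-strength inhibitors.
3. Incubate at 37 °C, shaking gently every 10 minutes.
4. At 20 minutes, let the pieces settle and move the upper phase into ice-cold HBSS/BSA with full-strength inhibitors. Give the pieces 20 more minutes in fresh digestion solution.
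5. Pool, filter at 40 µm and spin at 300 × g for 10 minutes.
6. Lyse red cells for 10 minutes with full-strength inhibitors, and wash at one-tenth strength.
7. Stain on ice for 45 minutes. Sort live, lineage-negative, SCA1-negative cells carrying CD34 and α7-integrin, keeping staining, sorting and collection buffers at full strength.

Split one donor's tissue to run a DMSO-only control. Treated cells should show weaker phospho-HSP27 and phospho-c-JUN after digestion, more Pax7 and Calcr transcripts, and less Myod1 and Cdkn1a. Expect better viability, yield and CD34 brightness, and roughly twice as many cells divided by 48 hours. Fos will still rise and PAX7 protein will still drop initially. If too few cells come free, run a time course and take the shortest adequate digestion.

The engraftment evidence is limited, and the shorter digestion's own contribution to it is untested, so include control grafts with equal cell numbers.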